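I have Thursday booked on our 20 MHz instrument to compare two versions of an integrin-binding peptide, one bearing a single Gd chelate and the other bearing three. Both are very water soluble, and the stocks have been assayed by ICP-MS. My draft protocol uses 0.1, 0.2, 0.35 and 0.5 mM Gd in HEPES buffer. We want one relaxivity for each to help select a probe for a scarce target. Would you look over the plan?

Spread your samples over two decades, roughly 0.02 to 2.5 mM, with extra blanks and dilute replicates. Even hydrophilic monomers may associate enough to double r1 over that span, and a slope through your four points could conceal this and exaggerate the dilute value. The evidence is limited, so let your own tubes decide.

For each tube, subtract the buffer's 1/T1 from the sample's and divide by the Gd concentration. Quote a single number only if the answers match within error. If they climb, report the curve and compare the dilute values, tripling the trimer's to compare per molecule.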